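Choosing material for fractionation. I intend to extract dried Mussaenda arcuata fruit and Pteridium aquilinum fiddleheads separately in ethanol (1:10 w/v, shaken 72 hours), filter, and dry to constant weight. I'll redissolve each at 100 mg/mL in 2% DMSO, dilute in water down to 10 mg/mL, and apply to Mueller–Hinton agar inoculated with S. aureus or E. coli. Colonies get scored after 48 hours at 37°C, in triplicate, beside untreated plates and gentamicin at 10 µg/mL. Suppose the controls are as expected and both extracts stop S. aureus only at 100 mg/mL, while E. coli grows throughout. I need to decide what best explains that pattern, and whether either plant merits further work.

My untreated plates lack DMSO as well as extract, and because I dilute in water, the solvent falls from 2% to 0.2% along with the dose. The only inhibitory dose therefore has the most DMSO, and nothing cancels that. But stopping S. aureus generally takes roughly 10% or more, while I have at most 2% before it diffuses into the agar. That is too little to be a credible explanation. Drying to constant weight similarly makes inhibitory ethanol carryover unlikely.

The top dose also differs from the control in containing 10% plant solids, so I should consider osmotic stress and acidity. Even if it were all simple sugar, that would be only about 0.55 M, which S. aureus tolerates easily, and better than E. coli does. Osmotic stress predicts the wrong pattern. Acidity could contribute, especially from fruit, but it would have to hold the agar at roughly pH 4.5 or below, where I would expect E. coli to struggle too. A pH reading and a neutralised sample would check that cheaply.

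My best explanation is weak, real antibacterial activity from plant constituents, plausibly common phenolics or other membrane-active compounds, which the outer membrane and efflux pumps of E. coli keep out. The effective applied concentration is 100 mg/mL, ten thousand times the gentamicin concentration and roughly a hundred times or more what I would want from a promising crude extract. Dilution into the agar means this is not a true MIC, but nothing here suggests a potent ingredient or separates the two plants.

I would record both as weakly active against S. aureus and inactive against E. coli over this range, and prioritise neither for fractionation. At most, I would run one broth microdilution with a matched vehicle, proceeding only if an MIC came out around 1 mg/mL or lower.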